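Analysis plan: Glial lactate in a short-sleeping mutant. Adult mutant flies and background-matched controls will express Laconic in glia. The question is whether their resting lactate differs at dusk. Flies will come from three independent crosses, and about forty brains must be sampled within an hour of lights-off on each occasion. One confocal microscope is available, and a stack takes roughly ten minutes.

A result obtained by simply queuing brains for live imaging would describe most of the night, and could mistake daily variation for a genotype effect. We will instead fix at dusk, since brief cold fixation can preserve relative Laconic differences.

**Validation.** Existing support covers mushroom body neurons only. We will first expose brains with the glial sensor to 40 mM lactate or PBS, then fix and store them exactly like the samples. We will proceed only if lactate lowers the ratio, using the shift and scatter to review sample size.

**Processing.** Brains will be dissected in PBS with matched short delays, fixed for 30 minutes in ice-cold 4% paraformaldehyde, rinsed and mounted in one medium. Slides will wait overnight in darkness at 4°C, alongside lactate controls that test their stability.

**Outcome.** After 458 nm excitation and linear unmixing, each brain will contribute one YFP/CFP value per predefined region. We will compare genotypes while accounting for collection day. Higher values will mean less lactate. We will make no claims about concentration or flux.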